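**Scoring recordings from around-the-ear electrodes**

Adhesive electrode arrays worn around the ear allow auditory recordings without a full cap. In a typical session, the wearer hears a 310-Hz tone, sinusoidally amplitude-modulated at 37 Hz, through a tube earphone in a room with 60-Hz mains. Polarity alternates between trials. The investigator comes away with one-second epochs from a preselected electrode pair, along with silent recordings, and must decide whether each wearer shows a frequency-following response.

Test the carrier and every uncontaminated sideband, and accept a response at any of them. Modulating a carrier fc at a rate fm puts energy at fc − fm and fc + fm. Each sideband is 6 dB below the carrier at full modulation, but neural responses need not keep that order. Some healthy wearers may show only a sideband peak, so scoring the carrier alone undercounts responders. The carrier must stay in the test, because many people have no detectable sideband response.

Begin by listing the frequencies before inspecting any data. Here they are 273, 310 and 347 Hz. Remove any that fall on a mains harmonic. None does, so the number of targets, K, is three. Treat the 37-Hz envelope response as a different measure.

Next, form a time-domain average for each polarity and take their difference, since their sum cancels carrier and sidebands alike. Compute the power spectrum from an unpadded window containing whole cycles of all targets. One second serves here.

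For each target, calculate R = target power / mean power of M nearby bins, leaving other response frequencies and mains harmonics out of the denominator. If the noise is locally flat, the null distribution is F(2, 2M). Declare a response when any target reaches p < 0.05/K. For three targets and 20 noise bins, R must exceed 4.54. Use this criterion for every wearer.

Two controls complete the procedure. Put equally many silent epochs through the whole analysis to estimate its false-positive rate, and make a recording with the sound tube clamped to reveal leakage, which can appear at all three frequencies.

State which targets passed. If none did, examine the noise floor and trial count and report "not detected," without inferring impairment. The gain in detections is probably modest and is not well established, so tally and retest sideband-only cases on your own array.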